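Under the microscope, round microglia stained with the lectin IB4 shine out from a mixed rat brain culture. Branched members of the same immune cell population can fade into the background, although an antibody to the protein Iba1 reveals both. Bright staining of one form says little about the others, and finding them may take a different molecular handle.

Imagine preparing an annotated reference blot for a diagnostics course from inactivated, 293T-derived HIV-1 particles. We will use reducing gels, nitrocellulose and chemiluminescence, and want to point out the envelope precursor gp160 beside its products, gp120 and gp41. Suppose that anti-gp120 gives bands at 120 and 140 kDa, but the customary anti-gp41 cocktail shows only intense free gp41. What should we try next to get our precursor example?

Once again, a reagent that excels with one form is being asked about another, which it may simply fail to recognise. Free gp41 is our round cell, and gp160 may be the branched one, already on the membrane. Such cocktails can miss it, and it can run near 140 kDa despite its name. We could end up discarding a suitable sample, or teaching students that both bands are gp120.

The cause is unknown, and the alternative handle is less decisive than Iba1, so we should seek agreement between tests. Taking the upper band as probable precursor, try 2 µg/ml of 2F5, which binds gp41's membrane-proximal external region, provided that the strain has its epitope. Run known gp160 and envelope-free controls, and look for even a weak specific signal in the upper band only. Complete sugar removal with PNGase F should leave anti-gp120 products near 60 and 90 kDa if precursor is present. A preference of the mannose-binding lectin GNA for the upper band would add support.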